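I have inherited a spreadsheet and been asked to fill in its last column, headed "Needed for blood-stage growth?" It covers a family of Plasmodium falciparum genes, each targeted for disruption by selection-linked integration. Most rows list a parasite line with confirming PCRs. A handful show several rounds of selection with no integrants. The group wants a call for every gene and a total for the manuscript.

My first impulse is to put "likely essential" in the empty rows. But all I know is that no integrant grew. If a plasmid recombines badly or a locus is hard to modify, that was true in every dish, however long anyone waited.

I need a baseline, then. I will call the failure rate among dispensable genes f and compare the number of empty rows with f times the number of targets. About one in six is a starting guess, although the evidence is thin and our own record with known dispensable genes would be better. At that rate, a handful of failures among a couple of dozen targets could be entirely technical.

It also matters what fraction p of the family is essential. Provided essential genes always fail, P(essential | failure) = p / [p + (1 − p)f]. That comes to about 80% for p = 0.4, but about a quarter for p = 0.05. If these proteins substitute for each other, my first impulse could be wrong most of the time.

So every empty row gets "Undetermined (no integrants recovered)". This is the decision that most affects the total.

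What would let me change it? A verified knockout in earlier work would, so I will search first. Transposon predictions get their own column, because they can flag dispensable genes. Knockdown defects also need caution, as excision does not always reproduce them.

For the rest, I will propose DiCre excision of the functional region, checked by PCR and by protein loss where detectable, followed by about four cycles alongside mock-treated cultures. I will enter "Essential" only if verified inactivation stops proliferation. Ideally, I would confirm that with independent clones, or with knocksideways for a protein outside the secretory pathway.

Verified mutants that keep multiplying get "Dispensable in vitro", with the type of evidence and measured growth alongside. Whatever we cannot test stays undetermined and outside the total. A footnote will restrict the calls to single-gene loss during asexual growth in our culture conditions.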